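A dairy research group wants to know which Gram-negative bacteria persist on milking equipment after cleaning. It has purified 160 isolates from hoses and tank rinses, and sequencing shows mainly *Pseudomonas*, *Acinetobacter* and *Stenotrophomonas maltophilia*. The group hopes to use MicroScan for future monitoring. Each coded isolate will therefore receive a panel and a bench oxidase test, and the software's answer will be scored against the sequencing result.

The presence of *S. maltophilia* matters because its oxidase reading can depend on the product used. Follow that reading into the data. The software combines the wells and the oxidase entry into a biotype, then assigns a name. Since it expects this species to be negative, a positive can favor another non-fermenter although no well has changed.

Let s be the species' share of the collection and m the fraction misnamed through oxidase. Then:

Accuracy lost = s × m.

If s were one fifth and m one quarter, five percentage points would disappear. Standard controls cannot reveal m, because *P. aeruginosa* and *E. coli* react unambiguously. Repetition cannot reveal it either, because a product carries its bias into every repeat. The check must therefore use the affected species and a different product, which leads to these steps.

1. Buy oxidase products from two manufacturers.
2. Test both on the controls and ideally ten or more confirmed *S. maltophilia* from outside the dairy set. This step matters most, and one strain is insufficient. Use the same overnight blood agar growth and each product's prescribed timing.
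3. Choose the product that reads the species negative while detecting positive controls. Store a discordant isolate for future lots.
4. If you must use a product giving unexpected positives, confirm all its positives with the other, which keeps the work blind.
5. Establish in advance that the better-verified product decides conflicts. Write down both readings, and never derive the entry from sequencing. Keep doubly confirmed positives, since truly positive strains exist.
6. For misnamed non-fermenters, use the second product before repeating any panel. Recalculate with the existing wells. A correct identification at 85% probability or above points to oxidase.
7. Report products, lots, and initial and revised accuracy, separating oxidase errors from panel errors.

These steps rest on few observations and are not a validated protocol. Step 2 supplies your own disagreement rate.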